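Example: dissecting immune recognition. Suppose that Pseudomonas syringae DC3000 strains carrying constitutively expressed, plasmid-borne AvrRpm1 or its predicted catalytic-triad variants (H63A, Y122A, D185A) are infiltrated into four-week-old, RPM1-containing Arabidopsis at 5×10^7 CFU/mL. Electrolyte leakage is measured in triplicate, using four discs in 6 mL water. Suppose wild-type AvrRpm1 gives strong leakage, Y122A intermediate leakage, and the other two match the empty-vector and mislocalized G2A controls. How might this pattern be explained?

RPM1 detects what AvrRpm1 does to RIN4 at the plasma membrane, and the resulting hypersensitive cell death releases ions. A variant therefore has to be made, delivered, anchored and active to give strong leakage. Your G2A control shows that an intact triad is not enough when the protein is mislocalized, and that failures at different steps can look identical.

The main risk is that equal inocula and a shared promoter don't guarantee equal doses of folded effector inside the plant cell. Those errors won't cancel against wild type if the substitution itself changes stability or secretion. A severalfold shortfall might explain Y122A, whereas baseline leakage from H63A and D185A would probably require a much larger one. Delivery failure is not especially likely, since the N-terminal secretion and acylation signals are intact and the inoculum is high. Impaired folding is harder to exclude, because active-site residues can also support structure.

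DC3000 itself also causes leakage eventually at this dose, and strains that escape recognition grow better, so the background is not identical across strains. That matters mainly late in the experiment. During roughly the first four to eight hours, the RPM1 response should be well ahead of disease damage.

The likeliest explanation is that His63 and Asp185 are needed for the activity that RPM1 senses, while Y122A retains enough to trigger a slower or less extensive response. This fits the proposed ADP-ribosyltransferase-like site, where the tyrosine could help position NAD without being indispensable. Intermediate leakage does not mean half the enzyme activity, since cell death has a threshold and saturates. Before calling the defects specifically catalytic, you would need to show comparable accumulation, translocation and membrane localization, together with reduced RIN4 modification.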